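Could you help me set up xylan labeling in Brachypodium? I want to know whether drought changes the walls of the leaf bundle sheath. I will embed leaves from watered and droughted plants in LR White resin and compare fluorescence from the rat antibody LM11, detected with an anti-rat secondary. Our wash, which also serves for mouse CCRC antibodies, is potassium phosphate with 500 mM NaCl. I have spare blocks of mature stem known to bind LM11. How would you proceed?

Spend your spare stem sections on a buffer comparison before you label the leaves. In Arabidopsis LR White sections, rat LM and JIM antibodies bind less consistently when washed in 500 mM NaCl. Whether grasses share the problem is unsettled, but if they do, an erratic slide could pass for a drought response. Successful CCRC labeling would give you no warning, because it tests different antibodies.

1. Prepare two buffers of 10 mM potassium phosphate, pH 7.2. Add 29.2 g/L NaCl to one for 500 mM, and 5.84 g/L to the other for 100 mM.

2. Cut adjacent stem sections and assign about three slides to each buffer. Use the assigned buffer for every wash and for diluting the anti-rat secondary.

3. Give all slides the same antibody lots, dilutions, incubation times and camera exposure.

4. Add a slide without LM11 in each buffer. Lower salt may raise background, so judge the signal above the matching control.

5. Do the whole comparison again on another day. This matters most, because an intermittent failure can be absent from a single run.

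If specific labeling is stronger or more uniform at 100 mM, adopt that buffer for LM11 and redo any LM11 labeling from the saltier one. If both perform well on both days, keep your present wash. If neither does, examine the primary antibody, the secondary and the tissue preparation before using any leaf sections.

Your CCRC slides can stay in their usual buffer, processed separately. For the drought experiment itself, remember that repeatedly dim walls beside bright controls, in a buffer that has passed, mean fewer accessible LM11 sites and need not mean less xylan. Once the comparison has picked your buffer, label the watered and droughted leaves together in it.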